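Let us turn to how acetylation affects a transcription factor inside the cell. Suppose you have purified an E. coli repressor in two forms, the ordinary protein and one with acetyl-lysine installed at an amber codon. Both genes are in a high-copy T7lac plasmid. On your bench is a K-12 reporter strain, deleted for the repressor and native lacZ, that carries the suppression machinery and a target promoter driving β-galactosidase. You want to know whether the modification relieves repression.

Titrate IPTG on the plasmids you already have, directly in that reporter, and blot for the repressor. Use 0, 3, 5, 10 and 15 micromolar, then 100 and 1000, supplying acetyl-lysine for suppression. Harvest at an OD600 of 0.6 and normalize to total protein.

Some of you will object that these cells have no T7 polymerase. You are right, but a high-copy T7lac plasmid can still deliver more than a scarce regulator's native amount, and the amount can rise with inducer. Subcloning on reflex may waste a week.

Now, why blot both forms? Amber suppression is inefficient, so at a shared dose, a shortage of repressor could masquerade as relief by acetylation. Choose doses that give equal bands, even if the modified form needs vastly more IPTG. Then measure the reporter, with empty vector at each dose. Remember that zero inducer need not mean zero protein.

This approach has little testing behind it, so your pilot has the last word. If expression is undetectable or flat, switch to a host-recognized promoter.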